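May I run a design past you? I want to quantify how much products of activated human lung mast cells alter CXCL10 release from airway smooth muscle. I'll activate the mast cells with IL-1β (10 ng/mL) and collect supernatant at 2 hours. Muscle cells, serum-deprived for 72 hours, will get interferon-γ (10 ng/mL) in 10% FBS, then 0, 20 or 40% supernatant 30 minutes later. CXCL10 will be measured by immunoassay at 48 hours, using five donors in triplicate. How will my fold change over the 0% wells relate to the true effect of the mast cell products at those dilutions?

Let's list what goes into the wells along with the mast cell products. We might worry about IgE or anti-IgE acting on the muscle, but we aren't using either for activation, so we can cross that off. The supernatant could also dilute the serum, a smaller issue that we remove by matching final FBS.

Then we have the IL-1β itself. Nothing removes it, and little should be consumed in two hours, so our 20% and 40% wells receive up to 2 and 4 ng/mL, while the 0% wells get none. Airway smooth muscle responds strongly to IL-1β at those concentrations. It activates NF-κB, which cooperates with interferon-γ-driven STAT1 at the CXCL10 promoter, and it has 48 hours to act. We could get a large increase even from medium that had never touched a mast cell.

So we should expect our fold change to overstate any stimulation by mast cell products, and it could mask or reverse a real suppression, such as proteolytic loss of CXCL10. We need cell-free medium containing 10 ng/mL IL-1β, incubated for the same two hours and added at 20% and 40% to interferon-treated cells. We then divide each supernatant result by its matching control instead of by the 0% wells.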